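This guidance is for normalizing urine metabolite concentrations to osmolality when dilution varies, as when people drink freely after exercise. Division makes any value that ignores dilution appear to rise as urine becomes more dilute. If osmolality falls fourfold, a constant reading becomes a false fourfold increase, and treatments that differ in osmolality are biased likewise. A few metabolites measured by NMR can stay nearly flat in this way. Separately, after two to three liters of water, about a third of targeted NMR or LC-MS analytes can be too unreliable to quantify.

Division assumes that the reading dilutes along with the urine. The quantification failures probably arise from dilution pushing signals toward background, though interference or overlapping peaks may contribute. Flat readings might reflect volatility during preparation, but could instead be background or contamination. Division misleads in each case.

To check, serially dilute pooled urine across your samples' osmolality range and run it with water blanks; normalized values should stay level. In your own samples, inspect the weakest peaks and plot raw concentration against osmolality on logarithmic axes, both pooled and within each time and treatment. A slope near one supports division, while a narrow range with a slope near zero needs a closer look.

The first remedy to try is excluding metabolites that are broadly unreliable in dilute samples, or both narrow in range and independent of osmolality. A real rise can offset dilution, so if an analyte dilutes properly but is flat in your samples, examine its raw concentration and timed excretion before discarding it. When only a few values fall below the quantification limit, such as a signal-to-noise ratio of 10:1 in LC-MS, one option is to keep them as measured. Avoid dividing imputed constants.

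For targeted metabolites in complete timed collections after exercise, also compare excretion, calculated as concentration times urine volume, between treatments at matching intervals. Fewer differences reach significance this way, which does not prove the others false.

The arithmetic holds in any population, and analyte losses of this size can occur in active young men drinking heavily after exercise. In other settings, or with creatinine or probabilistic quotient normalization, make the inexpensive plots anyway, and run the dilution series before discarding analytes.

Plain division is appropriate for quantifiable metabolites that dilute with the urine, and this bias vanishes when the compared samples match in osmolality. Judge that by measured osmolality, since unequal drinking need not produce a clear gap at every sampling time. By default, check the raw concentrations first, then divide those that pass.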